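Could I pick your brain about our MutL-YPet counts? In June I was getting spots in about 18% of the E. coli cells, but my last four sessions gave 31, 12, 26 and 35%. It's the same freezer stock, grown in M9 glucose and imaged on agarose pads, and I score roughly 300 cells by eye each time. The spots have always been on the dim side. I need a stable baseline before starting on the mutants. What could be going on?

My best bet is that dim spots are drifting across your detection threshold. Counting 300 cells gives only about ±5 percentage points at 95% confidence, so sampling alone won't explain that spread.

The quickest test is to shuffle images from June and all four sessions and rescore them blind with identical display settings. If the counts converge, it was scoring. If not, compare spot and background intensities, then work down this list.

1. Scoring by eye is unreliable near the noise. Use TrackMate or similar with a fixed threshold, set so that untagged cells give almost no spots.
2. Illumination, focus or bleaching may vary, especially if intensities track the counts. Warm up the source, measure its power each session, fix the camera settings and focus in phase contrast on fresh fields.
3. Growth state may vary, especially if cell length tracks the counts, because MutL foci depend on replication. Start from a fresh colony, allow at least five exponential doublings and harvest at OD600 0.2.
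4. Cells may be changing on the pad, which shows as early and late fields disagreeing. Make pads with growth medium, hold the temperature steady and finish within 20 minutes.

Some dim spots may not be bound MutL at all. Free fluorescent protein can give faint, stationary spots at rates like yours even when untagged cells are blank. Not every lab sees this, so check with YPet alone under mutL's expression signals, keeping MutL intact, and count only the excess over that as binding.

Then run three independent cultures for your baseline. A mutS deletion in your tagged strain makes a good negative control. Image wild type alongside every mutant, so comparisons survive any remaining drift.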